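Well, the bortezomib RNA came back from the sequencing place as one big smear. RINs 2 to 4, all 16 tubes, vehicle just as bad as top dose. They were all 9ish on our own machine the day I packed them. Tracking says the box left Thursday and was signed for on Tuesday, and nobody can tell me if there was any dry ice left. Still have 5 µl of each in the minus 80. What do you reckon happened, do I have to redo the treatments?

You probably don't have to redo them. My bet is that the dry ice ran out during those five days and the RNA sat warm, where any trace of RNase could get to work. The vehicle samples being equally bad, after everything left at RIN 9, clears the bortezomib. Mishandling at the facility is the other possibility, so ask whether other customers' samples on that run looked normal.

Thaw two or three reserves on ice, including a vehicle and a top dose, and run 1 µl of each. Also hold a little at 37°C for two hours and run it alongside. If both are intact, blame shipping or handling. If only the warmed portion degrades, there is RNase carryover, so clean up the reserves on low-elution-volume columns before sending them.

Check the facility's minimum input first. Even 4 µl at 50 ng/µl gives 200 ng, enough for most stranded mRNA kits, and low-input kits need far less. Send them overnight on a Monday or Tuesday with 5 to 10 kg of dry ice and a named recipient, keeping a little back if possible.

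I'd only repeat the treatments if the reserves are degraded or too scant. Ask the facility to keep the smeared samples meanwhile, since ribodepletion could salvage expression data if DV200 is above roughly 50%.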